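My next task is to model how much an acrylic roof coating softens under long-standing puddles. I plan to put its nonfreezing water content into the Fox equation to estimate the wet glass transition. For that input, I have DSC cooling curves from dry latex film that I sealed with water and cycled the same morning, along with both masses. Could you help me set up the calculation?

Replace the input first. A morning in the pan probably leaves the film underhydrated, which can hide freezing bound water and cut total bound water by up to half. Your nonfreezing value depends on both.

Give weighed dry pieces seven days in excess deionized water, tracking their mass, then seal and rerun them. From total water, subtract the water freezing near −20 °C and between −40 and −50 °C, each calculated as peak heat over crystallization enthalpy. If the remainder is n grams per gram of polymer, your model's water fraction is n/(1 + n).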